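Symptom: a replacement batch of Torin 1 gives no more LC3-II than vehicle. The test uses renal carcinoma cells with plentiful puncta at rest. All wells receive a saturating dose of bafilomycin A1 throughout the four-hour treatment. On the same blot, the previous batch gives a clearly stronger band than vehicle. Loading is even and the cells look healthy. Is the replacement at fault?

Bafilomycin is present in every well, so lysosomal clearance is already blocked and differences in LC3-II mainly reflect formation. An active mTOR inhibitor can lower LC3-II in high-flux cells by speeding its degradation, but that requires working lysosomes and cannot explain this result. The previous batch also shows that a rise is detectable under these conditions. Take the missing increase at face value and treat the replacement as suspect. Quarantine it, prepare a fresh solution, and repeat the comparison, checking phospho-S6 in parallel wells without bafilomycin.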